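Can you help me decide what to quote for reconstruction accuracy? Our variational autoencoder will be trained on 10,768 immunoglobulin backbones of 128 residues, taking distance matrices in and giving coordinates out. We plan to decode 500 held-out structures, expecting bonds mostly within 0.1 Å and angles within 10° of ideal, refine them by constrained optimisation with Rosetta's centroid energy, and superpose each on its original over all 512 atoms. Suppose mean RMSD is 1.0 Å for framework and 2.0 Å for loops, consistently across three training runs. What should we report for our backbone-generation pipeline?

The RMSD responds to the final coordinates, so it includes the work of both the decoder and Rosetta. Refinement could in principle overwrite what the network produced. To change the interpretation, it would have to move the backbone by something comparable to the reported 1 to 2 Å. Correcting bond errors below 0.1 Å and angle errors below 10° needs local shifts of roughly a few tenths of an ångström, and constraints to the decoded structure stop these from accumulating along the chain. Constrained local optimisation is therefore unlikely to erase or invent a loop conformation. Any movement it does cause is properly counted in the accuracy of a pipeline that includes it, provided the constraints come from the decoded output and never from the original.

A second question is what a network that retained nothing specific about its input would score. Immunoglobulin frameworks are so conserved that returning one typical backbone could give roughly 1 to 1.5 Å there. Loops, especially CDR3, vary more and are the more informative measure. This leaves the measured errors valid, but any claim about how much the model has learned needs a fixed-template comparison, and close relatives in the training set would limit claims about novel antibodies.

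The figures can be quoted as they stand: across 500 held-out backbones, encoding, decoding and constrained Rosetta centroid refinement gave mean RMSDs of 1.0 Å for framework and 2.0 Å for loops, after superposition over all 512 backbone atoms, consistently across three training runs. The report should define the loops and the held-out split, and label the values as reconstruction accuracy after refinement. Unrefined RMSDs and the template baseline would be useful context, while the quality of newly sampled backbones is a separate measurement.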